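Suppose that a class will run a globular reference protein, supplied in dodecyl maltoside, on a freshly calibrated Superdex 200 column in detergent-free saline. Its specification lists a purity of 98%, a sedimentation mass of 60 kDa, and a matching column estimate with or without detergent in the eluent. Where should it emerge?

Calibration drift is no concern on a freshly calibrated column. The passage from detergent into plain buffer is more interesting, since anything that sticks to a matrix is delayed and looks too small.

Detergent-treated prions from late-disease brain can elute near BSA despite being mostly large multimers. They probably adsorb until trailing micelles free them, and those micelles can dominate light scattering too. Findings vary between labs, and early-infection particles may really be small, so check any prion preparation by sedimentation.

Such an error, however, requires elution that depends on detergent and disagrees with the true mass. This protein's specification excludes both, so ordinary calibration applies. Expect a peak close to BSA, or just after it. Plot the standards' log masses against elution volume, read off about 60 kDa, and report that value.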